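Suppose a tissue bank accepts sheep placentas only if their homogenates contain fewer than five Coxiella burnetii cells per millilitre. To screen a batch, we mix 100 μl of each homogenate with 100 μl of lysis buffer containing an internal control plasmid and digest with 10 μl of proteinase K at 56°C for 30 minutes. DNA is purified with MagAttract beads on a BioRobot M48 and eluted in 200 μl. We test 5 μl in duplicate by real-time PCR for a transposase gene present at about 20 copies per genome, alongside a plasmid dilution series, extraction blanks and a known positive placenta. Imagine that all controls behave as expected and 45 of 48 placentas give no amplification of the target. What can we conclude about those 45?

I'll start with what reaches the tube. At five cells per millilitre, 100 μl contains half a cell on average, or ten target copies. Each reaction takes one fortieth of the eluate, so it receives 0.25 copies on average even with perfect recovery.

Those copies also arrive together in cells. About 61% of aliquots would contain no cell, and a single cell's 20 copies would be missed by both wells about 36% of the time. I get an overall detection probability of roughly 27% at the limit.

Could the robot lose DNA as well? It could, and a plasmid standard would not correct for incomplete bacterial lysis. But a severalfold loss would only worsen a test that already fails at perfect recovery, so switching to columns would not fix it. The positive placenta probably contains far too many bacteria to reveal this problem.

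I can conclude only that no target was detected in those 45, and cannot certify them as below five cells per millilitre. Detection reaches 95% at roughly 50 cells per millilitre at best. I would concentrate several millilitres, elute in less, test more of the eluate and validate with whole cells spiked into homogenate at the limit.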